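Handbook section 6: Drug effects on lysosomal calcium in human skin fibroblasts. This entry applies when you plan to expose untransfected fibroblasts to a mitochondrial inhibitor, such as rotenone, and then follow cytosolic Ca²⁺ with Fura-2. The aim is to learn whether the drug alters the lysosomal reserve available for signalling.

The customary shortcut is to run either GPN or ML-SA1 and assume the other would agree, which can give the wrong direction. With overexpressed TRPML1, 10 μM CCCP for one hour reduces GPN-evoked release but increases the ML-SA1 peak, probably because oxidants sensitize the channel. Fibroblasts given rotenone need their own check.

1. Assign each probe its own sister coverslips, because the first addition would deplete the store for the second.
2. Use Ca²⁺-free solution containing 1 mM EGTA to exclude influx.
3. Choose submaximal ML-SA1 and verify clear, unsaturated vehicle responses to both probes, so changes can show.
4. Compare drug with vehicle in three or more experiments to establish reproducibility.
5. If responses agree or are unchanged, record lysosomal currents before dismissing sensitization, which can stay hidden.
6. If they differ, claim a TRPML1 leak only after showing a luminal Ca²⁺ fall that requires the channel, since other losses can look identical.
7. Present both results, though the pairing lacks direct validation for store content. Treat GPN as an approximate store indicator, and never substitute the agonist peak.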